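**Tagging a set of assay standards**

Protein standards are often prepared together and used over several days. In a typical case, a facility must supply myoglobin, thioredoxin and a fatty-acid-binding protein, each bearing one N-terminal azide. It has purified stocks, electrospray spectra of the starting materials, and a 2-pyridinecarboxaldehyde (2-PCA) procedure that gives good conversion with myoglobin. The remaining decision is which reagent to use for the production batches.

Make this decision separately for each protein. A 2-PCA is a sensible candidate, but its mechanism does not guarantee its destination. Persistent adducts can form at positions other than the terminus or lysine and might outlive the intended linkage. A product of exactly the right mass can therefore be the wrong conjugate.

**Set up the screen.** Confirm that each terminus is unblocked. Include at least two 2-PCAs, since close analogues can differ sharply in stability, and a triazolecarbaldehyde. Neither class cyclizes when residue two is proline. Oxazolines, 2-ethynylbenzaldehyde and benzaldehyde with cyanoborohydride widen the choice but also react with lysine. Incubate 50 µM protein with 100 equivalents of reagent at 37 °C for 23 hours in pH 7.5 phosphate. For ethynylbenzaldehyde, 10–25 equivalents restrains overlabeling at some cost in conversion.

**Establish number and position.** Acquire intact spectra on either side of a 24-hour dialysis at 4 °C, and calculate:

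Single-label yield = singly modified intensity / summed intensity of unmodified and all modified forms.

List multiple additions separately. Treat a 2-PCA species 18 Da heavier than the dehydrated product as a warning. Above all, if multiple additions survive dialysis, do not accept the singly modified fraction until digestion and tandem mass spectrometry have located its tag. Otherwise, abandon that reagent. Knowledge of these non-lysine adducts is too limited to predict which proteins will form them.

**Measure retention.** Sample for up to seven days at storage and assay temperatures, under dialysis, because residual reagent replaces lost tags:

Loss = 1 − (current labeled fraction / initial labeled fraction).

Even at 4 °C, expect anything from negligible loss to more than half within days. Adjustment within pH 6–8 offers little protection. Standards destined for protein-rich samples also need a challenge with 1,000 equivalents of dipeptide.

**Select the reagent.** Rank candidates by the single, correctly located tag present at use, and confirm with the actual azide derivative. A common reagent is justified only when every standard passes.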